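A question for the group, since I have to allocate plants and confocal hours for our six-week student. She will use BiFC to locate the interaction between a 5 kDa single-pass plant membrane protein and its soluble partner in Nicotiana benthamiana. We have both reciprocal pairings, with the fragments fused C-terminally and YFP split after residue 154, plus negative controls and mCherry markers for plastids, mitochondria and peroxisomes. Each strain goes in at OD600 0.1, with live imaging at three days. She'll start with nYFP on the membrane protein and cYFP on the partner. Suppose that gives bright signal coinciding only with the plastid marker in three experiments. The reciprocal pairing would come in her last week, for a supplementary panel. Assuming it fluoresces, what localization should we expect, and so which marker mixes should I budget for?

Swapping the fragments leaves the interacting proteins unchanged, so the natural expectation is plastids again. Three consistent experiments make a chance overlap unlikely. Chlorophyll bleed-through and spontaneous YFP assembly are addressed by the negative controls, and the modest inoculum and imaging day are the same in both pairings, so none of these predicts a new location.

What does change is the molecule presented to the targeting machinery. A 5 kDa protein has only about 45 residues, roughly half of them in the membrane span, so the start of the tag lies close to that span. Such proteins are often sorted by hydrophobicity and flanking charge. In the first pairing, the flank continues into about 17 kDa of nYFP, which begins with a mildly acidic stretch. In the reciprocal, it continues into about 10 kDa of cYFP, which begins with a lysine-rich stretch and cannot fold alone. A shorter, locally more basic tail could make the protein acceptable to mitochondria or peroxisomes. If the soluble partner is available in the cytosol, it could follow the anchor there, and essentially irreversible YFP assembly would preserve the complex. Repeating the first orientation cannot test this.

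That is a specific risk, but it falls short of a prediction. The native sequence and free N terminus are retained, both fusions extend the same end, and neither the topology nor the targeting signal is given. If the partner resides inside plastids, misdirected membrane protein would simply stay dark. Still, unexplained puncta in the last week would leave little time for another culture, infiltration and three-day wait, whereas extra leaf patches with markers already in hand cost little.

The expected result is plastid signal, with moderate confidence and less certainty that it will be exclusive. Most plants and confocal hours should go to the plastid mix, with mitochondrial and peroxisomal mixes infiltrated into spare patches on the same day and imaged if any YFP appears away from plastids.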